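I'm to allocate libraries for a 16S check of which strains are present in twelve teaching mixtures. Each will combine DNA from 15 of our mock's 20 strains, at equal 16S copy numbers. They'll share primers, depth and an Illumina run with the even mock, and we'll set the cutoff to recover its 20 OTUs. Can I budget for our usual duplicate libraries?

The detection rule comes from a reference in which every signal is strong. That causes trouble when real cases can be faint, as when scoring cultures by visible organoids misses progenitors whose clones stay small. In faeces or soil, a mock-tuned cutoff can delete rare taxa, and duplicates wouldn't help, because both would lose them.

These mixtures, however, are simple, even communities of the mock's own strains, which is where such calibration is appropriate. Each member supplies a fifteenth of the template, against a twentieth in the mock, so even the poorest amplifier has been allowed for at a slightly lower share. I'll set the cutoff from the mock and budget for 24 libraries plus the usual controls.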